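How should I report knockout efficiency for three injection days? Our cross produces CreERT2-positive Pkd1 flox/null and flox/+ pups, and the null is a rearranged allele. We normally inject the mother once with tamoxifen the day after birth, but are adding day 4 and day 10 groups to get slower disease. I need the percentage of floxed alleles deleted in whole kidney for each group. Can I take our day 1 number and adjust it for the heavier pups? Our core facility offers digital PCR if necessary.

Measure each day separately, because a weight adjustment could be ten times too high for your last group. Expect measured deletion of roughly a fifth to a quarter in the first two days and under a tenth a few days later, and plan for 1% or less after the first week. Nobody knows why it falls. These guides rest on few animals and one Cre line, so check them in yours.

1. Pilot each day and dose at Pkd1, since a Rosa26 reporter may not follow it. Collect several litters per condition. Use the Cre-positive flox/+ pups, as your rearranged null may distort copy counts.

2. Ask the core for duplex droplet PCR at about 100 ng per 25 µL, with amplicons inside and outside the floxed segment. Calculate percent deletion as 200 × (1 − R/R0), with R the inside/outside ratio and R0 its value in wild type. The multiplier would be 100 for flox/flox mice.

3. Establish the detection limit with undeleted DNA. A standard deviation of 0.02 in the ratio is already four percentage points of deletion, so day 10 will probably be lost in noise. Give such readings as upper bounds, stating that they assume no retained circles.

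4. Run a recombined-junction assay on all three groups. The excised segment can persist for months as a circle, which the inside amplicon still counts, so even early deletion may be understated. Calibrate by diluting germline deleted/+ DNA into undeleted flox/+ DNA.

5. Load enough DNA for rare events. There are about 17,000 floxed copies in 100 ng, so 1% deletion supplies about 170 junctions. Pool wells until at least 100 droplets are positive, which gives about 10% counting error.

6. Put day 2 and uninduced samples in each run.

If the later groups do develop slower disease, compare their deletion levels before crediting kidney maturity.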